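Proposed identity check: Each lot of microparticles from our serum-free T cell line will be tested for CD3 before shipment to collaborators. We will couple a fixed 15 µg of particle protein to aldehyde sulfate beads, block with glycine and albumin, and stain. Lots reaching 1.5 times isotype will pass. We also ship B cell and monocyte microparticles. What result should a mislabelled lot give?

Comments: Uneven yield between lots would be the customary objection, but the fixed protein input deals with that.

The pass mark, however, has been chosen without applying the real test to anything that ought to fail. A probe may adhere to the wrong material more strongly than its control probe does, leaving such a threshold beneath the true background.

A mislabelled B cell lot could therefore pass and be shipped. Anti-CD3 can stain microparticles without CD3 above both isotype and particle-free controls, so the background must be measured for your antibody. Amend the protocol as follows.

1. Confirm that your B cells and monocytes lack CD3, and make several reference lots from them exactly as for T cells.
2. Test anti-CD3 on blocked beads without particles, as laboratories disagree about how well blocking works.
3. If those beads remain fluorescent, try staining particles for 15 minutes and washing at 20,000 × g for an hour before coupling. Process antibody alone in parallel.
4. In either order, stain equal amounts of reference and candidate lots with the same antibody dilution.
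5. Pass a lot only if its margin over the negative references consistently exceeds their variation.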